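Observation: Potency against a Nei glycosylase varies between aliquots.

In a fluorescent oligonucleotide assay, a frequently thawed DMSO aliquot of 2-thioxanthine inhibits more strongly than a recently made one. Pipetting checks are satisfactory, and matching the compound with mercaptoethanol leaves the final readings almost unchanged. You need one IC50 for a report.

Hold off reporting a value. The aliquots may contain different amounts of the compound's disulfide, which forms in DMSO and can oxidise zinc fingers. Equimolar thiol protects too weakly for an endpoint to expose this.

Assess each aliquot by LC-MS, and assay a fresh, reduced, DMSO-free reference. Measure zinc-loss rates by recording 500 nm absorbance in EDTA-free wells holding 100 µM PAR zinc indicator and 5 µM Nei, with and without five TCEP equivalents per compound. If rates follow disulfide content and TCEP protects, verify oxidation by non-reducing mass spectrometry and report the two species separately.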